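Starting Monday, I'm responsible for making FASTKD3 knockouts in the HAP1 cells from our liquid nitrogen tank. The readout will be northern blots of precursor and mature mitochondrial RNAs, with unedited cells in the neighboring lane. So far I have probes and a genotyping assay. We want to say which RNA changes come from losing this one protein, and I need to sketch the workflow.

Each northern lane reflects all the FASTK proteins in those cells, and that set depends on what the parent expressed, what I deleted and what shifted afterward. Genotyping covers only the deletion.

The parent could already lack FASTKD2. HAP1 results differ between labs on this, so I must test our vial. Without it, my clones would be down two members, and whether that alters the FASTKD3 phenotype isn't established.

Week one therefore goes to RT-PCR and immunoblots for all six, with expressing controls, including 143B for FASTKD2. I'll blot total lysate and isolated mitochondria, checking loading with mtHSP70. If FASTKD2 is undetectable, I'll try putting it back or state its absence.

Then come the shifts. Cells without FASTKD3 can have less FASTKD5, perhaps through mutual stabilization, perhaps just through clonal variation. I'll blot the family and related machinery in clones beside the parent, and confirm any change by rescue or a second clone.

If everything is expressed and only FASTKD3 changes, I'll read it as an ordinary single knockout. Otherwise, I'll confine the claim to the background I measured.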